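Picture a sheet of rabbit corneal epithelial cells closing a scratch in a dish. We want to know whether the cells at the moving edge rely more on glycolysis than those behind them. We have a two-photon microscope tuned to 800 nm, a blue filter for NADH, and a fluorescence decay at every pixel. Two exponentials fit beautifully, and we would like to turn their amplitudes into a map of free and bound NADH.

Before drawing that map, ask what else glows. These cells contain abundant keratin, which emits blue light with a lifetime near 1.5 ns. Your fit will happily count it as bound NADH, lowering the free-to-bound ratio. Keratin overlaps mitochondria in the image, so masks won't reliably remove it, and you can't count on a third exponential.

Your strongest lever is the laser. Interference climbs steeply from about 780 nm, so retune to 720–750 nm and collect near 450–470 nm.

Then step from 725 to 810 nm on NADH, keratin, their mixture, your epithelium, and fibroblasts. If the epithelium drifts toward 1.5 ns and the fibroblasts don't, suspect keratin, and work below that rise.

Compare edge and interior using τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), remembering that it still includes keratin, and call a₁/a₂ an apparent ratio. Blot to see whether wounding changes keratin, and if possible silence keratin 14 beside a non-targeting control. Silencing may itself disturb metabolism, so it gives you a warning but no correction factor. The evidence comes mostly from solutions and cultured skin cells, which is why you check cornea yourself.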